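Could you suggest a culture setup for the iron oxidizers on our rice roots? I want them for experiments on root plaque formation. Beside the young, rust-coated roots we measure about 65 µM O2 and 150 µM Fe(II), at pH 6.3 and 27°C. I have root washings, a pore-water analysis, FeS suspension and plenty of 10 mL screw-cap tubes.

Iron oxidizers in liquid sink along with the oxides they make, so the readings you need to reproduce apply to the spot where they land. If that spot is FeS, they get almost no oxygen. Suspending them in soft agarose would also leave them well short of your oxygen and iron levels.

I would build a landing shelf. Solidify 1–2 mL of 0.5% agarose medium in each tube. Autoclave equal parts FeS suspension and medium with 1.3% agarose, then let 0.5–0.8 mL harden along one wall at a 45° tilt, so that some base stays bare. Pour on 4 mL of liquid medium that copies your pore water's Na, K, Mg, Ca, pH and alkalinity. Start with air overhead, because oxygen drops on the way down.

Track both solutes at the shelf in blanks for a fortnight, and try changing liquid depth or plug size if they are off. Then grow diluted washings for 14 days in the dark at 27°C. I can't promise this transfers to roots, so sequence the shelf deposits alongside your original plaque.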